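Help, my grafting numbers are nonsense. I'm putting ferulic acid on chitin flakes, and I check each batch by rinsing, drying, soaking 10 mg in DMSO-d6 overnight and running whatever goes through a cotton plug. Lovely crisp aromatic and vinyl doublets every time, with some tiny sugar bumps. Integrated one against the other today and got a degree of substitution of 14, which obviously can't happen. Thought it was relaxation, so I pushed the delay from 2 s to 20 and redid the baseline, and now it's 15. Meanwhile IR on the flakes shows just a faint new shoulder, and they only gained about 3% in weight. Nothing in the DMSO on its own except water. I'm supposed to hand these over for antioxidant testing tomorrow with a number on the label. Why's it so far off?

Your NMR sees only what dissolves, and chitin doesn't dissolve in DMSO. Those crisp doublets are almost certainly free ferulic acid leaching out, integrated against traces of soluble sugars. Anything grafted stays on the plug. Even if the whole 3% gain were graft, DS would be only about 0.035.

1. Today, wash with DMSO, then ethanol, until the washings show no absorbance near 320 nm, and vacuum dry. Leftover free acid would inflate the antioxidant results.
2. Hydrolyse 20 mg in 2 mL of 2 M NaOH overnight, dark and under nitrogen, alongside untreated chitin.
3. Acidify, extract with ethyl acetate and quantify ferulic acid by HPLC or UV against standards.

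This measures esters. Amide or radical grafts need solid-state carbon NMR, which may struggle at this loading. If time runs out, label them "DS not determined, roughly 0.035 by weight gain before rewashing".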